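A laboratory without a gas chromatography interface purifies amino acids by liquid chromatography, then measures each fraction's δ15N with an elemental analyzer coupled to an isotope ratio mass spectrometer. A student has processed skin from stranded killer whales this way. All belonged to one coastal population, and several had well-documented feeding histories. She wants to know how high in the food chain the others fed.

**Which equation should she try?**
She should try TP = 1 + (Pro − Phe − 3.1)/4.5. Whatever the instrument, the conventional glutamic acid equation overstates enrichment per step, leaving killer whales about two levels low.

**When can she trust it?**
Laboratories report mixed agreement, and species can be misranked. Her documented whales must first come out about one level above their prey. Comparisons should stay within this population's skin.

**How can she find subtler dietary differences?**
She should cluster profiles of many amino acids, labeling groups with known feeders. Threonine is no dependable substitute.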